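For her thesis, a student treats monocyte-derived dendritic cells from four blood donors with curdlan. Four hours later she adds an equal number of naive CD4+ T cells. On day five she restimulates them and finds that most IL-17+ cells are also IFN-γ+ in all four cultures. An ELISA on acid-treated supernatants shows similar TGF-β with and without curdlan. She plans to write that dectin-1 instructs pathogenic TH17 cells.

Question 1: Why is her conclusion premature, although all donors agree?

Answer: Every culture received T cells after just four hours. Dectin-1-driven activation of TGF-β takes much longer, because integrin β8 must first be made. T cells that start without active TGF-β lean toward IFN-γ, even after five days. Her schedule may have produced the phenotype in all four donors.

Question 2: Which experiment would decide the matter?

Answer: She should split each donor's dendritic cells between short and 48 h priming, keep unstimulated controls, and supplement some short-primed co-cultures with 20 ng/ml active TGF-β1. She should record total IL-17+ frequency and divide double-positive cells by all IL-17+ cells. If timing is responsible, both waiting and supplementing should cut that fraction to roughly one in five. Meanwhile, any claim must specify four-hour priming.

Question 3: Does the ELISA rule out this explanation?

Answer: No. Acid activates latent TGF-β, so she measured the total, which can stay flat while activity rises. She needs reporter cells at several times, including T cell addition. That also checks whether 48 h suits her cells, since the interval has limited support and is not a proven optimum.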